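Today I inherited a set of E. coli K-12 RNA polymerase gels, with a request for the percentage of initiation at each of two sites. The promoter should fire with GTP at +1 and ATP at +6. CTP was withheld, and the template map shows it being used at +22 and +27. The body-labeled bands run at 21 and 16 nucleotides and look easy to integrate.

My starts are five bases apart, and so are my stops. If some +6 chains escape the first stop, they end at 21 nucleotides, exactly like +1 chains. However tidy that band looks, it only sets a ceiling on +1 initiation.

I need a matched reaction labeled with γ-32P ATP, so that I see only RNA beginning at +6. Its long-to-short ratio tells me how many escaped chains accompany each 16-mer. I will move that many from the +1 total to the +6 total, accounting for each product's body label, before quoting percentages.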